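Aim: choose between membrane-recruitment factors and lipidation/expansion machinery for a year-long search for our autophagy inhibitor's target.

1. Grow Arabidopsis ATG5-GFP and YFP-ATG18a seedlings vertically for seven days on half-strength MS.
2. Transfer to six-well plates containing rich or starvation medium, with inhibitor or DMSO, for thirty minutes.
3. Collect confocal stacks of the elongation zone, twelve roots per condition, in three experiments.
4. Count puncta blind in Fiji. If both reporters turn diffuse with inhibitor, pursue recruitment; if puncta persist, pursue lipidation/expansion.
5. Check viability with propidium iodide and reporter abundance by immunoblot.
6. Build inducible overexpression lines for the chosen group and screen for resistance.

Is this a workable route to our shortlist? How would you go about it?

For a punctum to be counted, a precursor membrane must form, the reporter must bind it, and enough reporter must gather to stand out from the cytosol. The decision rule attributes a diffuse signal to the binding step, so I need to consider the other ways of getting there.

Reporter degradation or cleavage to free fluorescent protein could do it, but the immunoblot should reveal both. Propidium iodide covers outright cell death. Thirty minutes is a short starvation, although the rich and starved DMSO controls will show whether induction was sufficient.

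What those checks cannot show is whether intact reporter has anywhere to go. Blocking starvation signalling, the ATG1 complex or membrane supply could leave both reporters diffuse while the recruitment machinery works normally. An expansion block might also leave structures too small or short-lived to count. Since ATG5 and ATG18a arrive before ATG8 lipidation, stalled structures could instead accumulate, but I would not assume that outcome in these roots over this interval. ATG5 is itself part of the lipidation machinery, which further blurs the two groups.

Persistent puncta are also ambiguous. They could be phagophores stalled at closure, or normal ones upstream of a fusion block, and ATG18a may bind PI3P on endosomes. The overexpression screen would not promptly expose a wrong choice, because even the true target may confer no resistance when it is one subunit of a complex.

Can any puncta count tell me whether binding itself has failed? If stalled structures are too small to see, reporter scattered across them gives the same haze as reporter free in the cytosol. Those two states point to opposite shortlists, and another fluorescent marker would share the same detection limit. I need a measure of membrane association that does not depend on clustering.

Before building lines, I would therefore separate detergent-free root homogenates into soluble and membrane fractions, matching the imaging dose and thirty-minute treatment, and blot ATG5 and ATG18a against a marker for each fraction. I would also resolve lipidated ATG8 on a 6 M urea gel, which helps sort out persistent puncta too. Only loss of the early proteins from membranes, with unchanged totals, would send me towards recruitment and its upstream signals. If they remain while lipidation falls, I would choose lipidation/expansion despite diffuse images, although a crude pellet cannot say which membranes hold them.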